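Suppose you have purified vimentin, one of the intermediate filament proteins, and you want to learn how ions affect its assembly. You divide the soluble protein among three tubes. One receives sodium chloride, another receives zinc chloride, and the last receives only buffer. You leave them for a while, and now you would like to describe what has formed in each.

Ordinarily you would fix the samples, stain them on grids and go to the electron microscope. But a grid shows only what stays on it. Sodium chloride gives you handsome 10 nm filaments, while zinc gives you scattered debris, even when the reaction has made enormous bundles. We suspect that they attach badly or leave with the washes, although that has not been tested.

So let the zinc reaction happen where you will look at it. Put five microlitres of 10 micromolar protein on a slide, stir in five of 5 millimolar zinc chloride, and lower a coverslip. Keep it wet for fifteen minutes, rinse nothing, and search broadly for long, thick fibres using differential interference contrast. Compare zinc alone and protein alone. If you include one part fluorescent vimentin to four parts unlabelled, you can confirm that the fibres contain protein.

Keep your grids for the sodium chloride sample, whose single filaments lie below optical resolution. And remember that cells have far less free zinc than this, so they need not contain such bundles.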